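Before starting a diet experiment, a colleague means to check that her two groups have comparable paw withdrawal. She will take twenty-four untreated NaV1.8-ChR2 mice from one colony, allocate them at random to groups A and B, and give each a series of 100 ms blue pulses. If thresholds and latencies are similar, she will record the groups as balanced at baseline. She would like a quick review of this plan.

Both groups are drawn at random from a single untreated line. Similar pulse responses become misleading when they are used to equate different lines, which can separate sharply under slow ramps, with one responding consistently and the other varying between trials. Here, the groups have the same opsin in the same afferent population, so there is no systematic difference in either the neurons recruited or their light sensitivity. Her pulse series is an appropriate baseline check. She should compare per-mouse thresholds and latencies as planned, record the baseline and start the diets.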